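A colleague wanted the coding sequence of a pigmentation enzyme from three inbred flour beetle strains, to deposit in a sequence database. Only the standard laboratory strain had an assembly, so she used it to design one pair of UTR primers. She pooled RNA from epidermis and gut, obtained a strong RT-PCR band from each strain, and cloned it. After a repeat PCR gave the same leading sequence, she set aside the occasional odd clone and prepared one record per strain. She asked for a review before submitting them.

Clone counts arise from two things: how much of each transcript was present, and how readily it was amplified and cloned. Even a homozygous animal may have duplicated first exons spliced to the same downstream exons. If their 5′ UTRs differ, one forward primer can turn the scarcer message into most of the clones. Her repeat PCR would have reproduced that preference.

The essential correction is to try a second forward primer on all three strains and explain any conflict at the genomic level.

1. Search the reference for additional exon copies, going many kilobases upstream. Copies that match there may differ in her strains.
2. Choose two non-overlapping forward primers in the 5′ UTR, one beside the start codon and one farther out. Run each in its own tube with the same 3′ UTR primer.
3. Handle epidermis and gut separately, since copies may be expressed differently, and clone products of every size.
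4. Begin with about twelve clones per reaction and keep separate counts. A 95% chance of seeing a form at amplicon frequency f requires ln(0.05)/ln(1−f) clones, or 29 at 10%. Deeper sampling leaves the bias intact.
5. Sort clones by UTR and coding sequence together. An odd clone with its own distinctive UTR may represent another copy, so look for it in the other reaction.
6. Submit one sequence only if both primers support it and nothing else recurs apart from splice variants. Otherwise, sequence the locus and upstream DNA, assign each transcript to a copy or allele, and submit all confirmed forms.
7. Check which strains carry each copy by copy-specific genomic PCR, confirming absences by sequencing. To call one form predominant, use 5′ RACE from a shared exon.

Evidence for such reversals is thin and comes from plants, so their frequency in beetles is unknown. The second primer lets her check her own gene, although two agreeing primers can still miss a divergent copy.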